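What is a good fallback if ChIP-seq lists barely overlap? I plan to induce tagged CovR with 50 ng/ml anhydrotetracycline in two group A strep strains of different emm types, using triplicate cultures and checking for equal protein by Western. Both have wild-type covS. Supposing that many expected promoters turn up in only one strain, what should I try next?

Best answer: Look at what your matching leaves free. You fix the quantity of a switchable protein, while the cell decides how much is switched on. A difference there can move many sites across a detection cutoff at once.

CovR's switch is phosphorylation, which can vary roughly fivefold between strains with normal CovS. The strain with less may lose promoter peaks, and the strain with more may lack non-promoter ones, so you would underestimate the overlap. Reports from other labs are mixed, so test this explanation before adopting it.

Since matching Westerns can't make the lists comparable, run both strains at 50 and 200 ng/ml in parallel, with untagged and uninduced controls. Keep both doses, because the one that rescues a weak strain can raise background in the other. Measure phosphorylation in all four conditions by Phos-tag, keeping extracts cold and unboiled except for a heated control.

Call a site shared if each strain passes at either dose, say at enrichment above four and an irreproducible discovery rate below 0.05. Skip the peak totals and compare individual enrichments, promoters separately from the rest. Widespread weak peaks that strengthen with induction in the less phosphorylated strain would suggest a global activity difference.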